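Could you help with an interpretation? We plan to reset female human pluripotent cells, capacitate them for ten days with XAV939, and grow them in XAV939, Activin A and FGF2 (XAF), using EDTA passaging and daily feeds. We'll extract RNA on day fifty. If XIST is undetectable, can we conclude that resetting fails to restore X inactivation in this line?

You would be judging an early event from one late sample. A state that formed and then decayed can look like one that never formed, and keeping an inducing ingredient around doesn't guarantee against decay.

Your weeks in XAF allow just that. Despite continued Wnt inhibition, XIST disappears in it by about day fifty, so you could dismiss a successful reset. The reason is unknown, and the evidence is limited to one line.

Expand in E8, where XIST persists over that period. Bank cells and collect RNA and coverslips straight after capacitation. Then, and again at three weeks and harvest, combine H3K27me3 staining with XIST and XACT RNA-FISH. Overlapping XIST clouds and H3K27me3 domains at baseline indicate restored inactivation, and later loss of both indicates erosion. Don't fail cells for biallelic XACT alone, which can linger after inactivation.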